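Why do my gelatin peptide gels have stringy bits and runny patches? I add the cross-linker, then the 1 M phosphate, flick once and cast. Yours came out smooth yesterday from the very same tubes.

Most likely it's adding the phosphate last, with only one flick. Concentrated phosphate forms a white precipitate where it meets the peptide, probably by salting it out. With cross-linker already there, some pockets set into strings before this redissolves, while the rest stays runny. The stocks should be fine if they worked yesterday.

- Mix the phosphate into the peptide solution and any water first, for at least 30 seconds and until completely clear. Initial cloudiness is expected, so keep the full dose, which keeps the amines reactive.
- Add the cross-linker last, immediately vortex for three to five seconds or pipette up and down ten times, and cast. Finish each tube before starting the next.
- If strings still form, slow the reaction by chilling the solutions, and predilute the cross-linker with some of the recipe's solvent (not water for an anhydride, which hydrolyses).

Try one tube this way beside one made as before to confirm it. If the premix won't clear, dilute the phosphate with some of the recipe's water before adding.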